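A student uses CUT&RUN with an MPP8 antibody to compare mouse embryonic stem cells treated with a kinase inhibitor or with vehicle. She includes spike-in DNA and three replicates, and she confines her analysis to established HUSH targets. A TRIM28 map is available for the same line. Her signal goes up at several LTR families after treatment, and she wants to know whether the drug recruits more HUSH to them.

1. How does her signal arise? The nuclease releases DNA near any antibody-bound MPP8, whether that MPP8 belongs to HUSH or binds independently alongside TRIM28.

2. Do established targets and spike-ins guarantee that HUSH increased? No. Both pools can occupy one LTR, so total MPP8 can rise while HUSH falls.

3. What should she do? She should profile TASOR, the defining subunit, under both treatments, divide sites by TRIM28 occupancy, and calculate log2(inhibitor/vehicle) for each protein. Falling TASOR with rising MPP8 means HUSH loss with increased independent MPP8 binding.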